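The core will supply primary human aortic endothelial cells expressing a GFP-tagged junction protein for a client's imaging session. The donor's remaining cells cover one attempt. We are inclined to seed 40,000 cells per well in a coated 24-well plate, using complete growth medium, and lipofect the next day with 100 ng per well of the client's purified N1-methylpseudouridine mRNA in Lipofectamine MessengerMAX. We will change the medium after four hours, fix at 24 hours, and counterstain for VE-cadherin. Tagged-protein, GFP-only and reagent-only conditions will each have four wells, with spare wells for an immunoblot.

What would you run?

Modified mRNA is a sensible choice for primary endothelial cells. It needs no nuclear entry, and purified N1-methylpseudouridine transcripts should provoke little innate response. A dose of 100 ng with a four-hour exposure is modest, so I see no reason to spend scarce cells on a toxicity titration. Fixing at 24 hours should also catch useful expression, although the fusion's turnover is unknown.

Your seeding density is roughly 21,000 cells per square centimeter. With two days to spread and divide, healthy cells should form plenty of contacts, even if the monolayer is not fully mature. The VE-cadherin stain will show where junctions exist, the GFP-only wells will help separate delivery failure from a problem with the fusion, and the immunoblot can reveal cleavage of the tag. I would add nothing there.

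My concern is what the complete growth medium contains. Many endothelial formulations include heparin, sometimes within the growth supplement. Heparin is strongly anionic and can bind cationic lipid complexes, displace their RNA and compete with the cell surface for uptake. At typical concentrations, each well would hold far more heparin than mRNA. Serum itself is generally tolerated by MessengerMAX, so compatibility with complete medium could give false reassurance. I cannot tell whether your formulation contains heparin or how much expression it would cost, but your controls would reveal poor delivery only after the last cells had been used.

I would run the plate as proposed, with one adjustment that depends on the medium and supplement labels. If heparin is present, rinse the wells and carry out the four-hour transfection in the same medium made without it, or in Opti-MEM if the supplement is premixed, treating all conditions alike. Then return to complete medium at the change you already planned. If there is no heparin, go ahead unchanged.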